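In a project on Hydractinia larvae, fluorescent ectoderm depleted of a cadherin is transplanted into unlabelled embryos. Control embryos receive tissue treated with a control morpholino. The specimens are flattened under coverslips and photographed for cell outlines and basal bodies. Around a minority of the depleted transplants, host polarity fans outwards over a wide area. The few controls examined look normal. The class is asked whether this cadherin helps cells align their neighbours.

**Question 1. What must be established before the fans can be interpreted?**

You must establish whether each transplant merged fully with its host. In the related hydrozoan Clytia, a poorly integrated graft can itself become an aboral pole, and host cells relay that orientation over long distances. This happens intermittently, so a few normal controls cannot exclude it.

Prepare more grafts, with controls differing only in the knockdown. Leave the embryos uncompressed and image cortical actin deeply enough for side views. With basal bodies hidden, flag protrusions, radial rosettes and smooth borders surrounded by elongated cells, using ungrafted epithelium as the standard. Infer gene function only from flush, unflagged grafts. Analyse the others separately and report their frequency per treatment, since losing a cadherin might itself hinder healing.

**Question 2. How should polarity then be measured?**

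Find each basal body's displacement from the apical centroid and calculate atan2(Δy, Δx). Tally displacements below 1 µm as unpolarised, checking this cutoff and the normal direction in untreated Hydractinia. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, treating each embryo as one replicate. Record the distance to the oral Wnt3 source, because proximity can conceal an effect.

**Question 3. What would support a real role for the gene?**

The effect should occur around integrated knockdown grafts and be absent from matched controls. It should also persist in flat tissue after morpholino and tracer are injected into one blastomere at about the 16-cell stage.

In Clytia, Strabismus or Flamingo depletion reverses aboral neighbours while sparing oral and lateral ones. A healing artefact also reverses aboral neighbours, but its field is radial and runs smoothly across the border, so examine flanks, border and shape together. These descriptions rest on sparse evidence, and another gene or species could produce a true radial pole.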